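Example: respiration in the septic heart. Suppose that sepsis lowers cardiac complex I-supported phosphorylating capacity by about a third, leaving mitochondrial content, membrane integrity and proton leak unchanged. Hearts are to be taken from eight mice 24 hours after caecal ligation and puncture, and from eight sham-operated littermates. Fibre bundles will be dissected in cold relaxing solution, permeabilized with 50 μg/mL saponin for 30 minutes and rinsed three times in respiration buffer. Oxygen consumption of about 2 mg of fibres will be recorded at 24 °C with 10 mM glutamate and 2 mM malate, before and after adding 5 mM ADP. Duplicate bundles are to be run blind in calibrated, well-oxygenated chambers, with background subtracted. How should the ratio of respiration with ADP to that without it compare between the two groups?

The ratio should be lower in the septic hearts. Without ADP, oxygen consumption mainly compensates for proton leak, which is unchanged. With ADP, it reflects complex I-supported phosphorylating capacity, which has fallen by a third.

Could the preparation distort this? If dissection or saponin tore the outer mitochondrial membrane, escaping cytochrome c would limit ADP-stimulated respiration. To create or hide a difference, however, the damage would have to affect one group more, or be severe enough to cap both at the same rate. Saponin acts on cholesterol-rich membranes, so at 50 μg/mL for 30 minutes it opens the sarcolemma while largely sparing the cholesterol-poor mitochondrial membranes. Both groups also start with equally intact mitochondria and are handled alike, so any slight injury should lower their rates in similar proportion.

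The expectation therefore holds. The septic ratio, known as the respiratory control ratio, should be about two-thirds of the sham value. If sham fibres gave 6, for illustration, septic fibres would give about 4, with the whole fall coming from the ADP-stimulated rate.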